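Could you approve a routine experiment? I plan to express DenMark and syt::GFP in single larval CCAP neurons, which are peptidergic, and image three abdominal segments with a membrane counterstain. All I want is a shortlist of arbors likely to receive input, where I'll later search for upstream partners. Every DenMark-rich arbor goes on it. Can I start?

Your design resembles a risky one, in which a single reporter stands for several forms of a target and any form it misses is declared absent. Genome annotators meet this when software tuned to scattered repeats overlooks long tandem arrays. In your cells, syt::GFP probably favours dense-core peptide vesicles, so a dim arbor can still make clear-vesicle output synapses, however bright the other branches are. A claim of "input only" would need nsyb::GFP, peptide staining and electron microscopy.

But that error needs a conclusion that rests on missing GFP, and your shortlist rests on DenMark being present. An arbor that also transmits belongs on it just as much. Start as planned, and list the DenMark-rich arbors as candidate input regions.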